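When you use an inactive analog to judge whether an inhibitor kills cells through its target, the control can itself be toxic in one cell line while mild in others. This happens in human leukemia lines with PIR3.5, the "inactive" control for the PAK inhibitor IPA-3. At 20 μM for 48 hours, PIR3.5 is only mildly toxic in most lines but kills about 90% of HL-60 cells. IPA-3 at that dose and duration kills about 30% of HL-60 cells. Treating PIR3.5 death as off-target background would lead you to dismiss IPA-3 killing as nonspecific, although the two compounds need not share side effects.

Why PIR3.5 kills HL-60 is unknown. The compound itself is a likely reason for the gap, but not an established one, since lot, cell stock or culture conditions could contribute. Running both compounds side by side will settle whether the gap holds in your cells.

1. In each line, split one culture at your working density into DMSO, 20 μM PIR3.5 and 20 μM IPA-3. Count dead cells at 48 hours.

2. If PIR3.5 stays near DMSO while IPA-3 kills, the control is usable there, though this does not prove PAK dependence.

3. If PIR3.5 kills substantially, neither subtract that death nor conclude that IPA-3 acts off-target. Check a second lot, then try an unrelated PAK inhibitor and genetic depletion. Before trusting a negative knockdown result, confirm that phosphorylated PAK2 (Ser141) falls, because in Jurkat cells siRNA can remove most PAK2 while leaving most of that signal.

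4. When comparing lines, fix the density, for example at 2×10^5 cells/ml, and check exposure. Equal IPA-3 doses give different amounts of cell-associated drug, judged by its own fluorescence, and in some lines sparser cultures accumulate more per cell. After one hour, measure mean fluorescence by flow cytometry with 405 nm excitation and 450 nm emission. Subtract the untreated signal and divide by cell volume to estimate relative exposure.

The severe PIR3.5 toxicity is known in HL-60 suspension cultures at 20 μM for 48 hours. Don't assume that it carries over to other doses, lots or HL-60 stocks, and check first in primary or adherent cells.

PIR3.5 can still be informative in leukemia lines where its toxicity is mild, and two hours at 20 μM hardly affects their adhesion to fibronectin. If you only need to know whether an IPA-3 dose kills a line, a vehicle control is enough.

Rely on PIR3.5 only where it stays near vehicle in your own line and conditions. Where it kills, set it aside and treat the mechanism of IPA-3 killing as still open.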